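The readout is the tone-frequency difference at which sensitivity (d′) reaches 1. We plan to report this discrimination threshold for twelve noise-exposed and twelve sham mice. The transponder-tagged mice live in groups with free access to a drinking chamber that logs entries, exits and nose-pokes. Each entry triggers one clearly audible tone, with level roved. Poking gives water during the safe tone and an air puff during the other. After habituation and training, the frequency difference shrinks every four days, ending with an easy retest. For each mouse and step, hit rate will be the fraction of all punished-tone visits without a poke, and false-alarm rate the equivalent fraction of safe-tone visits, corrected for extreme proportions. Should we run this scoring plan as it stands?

The threshold should reflect frequency discrimination, so each part of the task needs checking for other effects on the score. Roving makes loudness an unreliable cue, and clearly audible tones remove simple detection failure. The air puff reveals the trial type, but only after a poke has fixed the score. Shrinking the difference ties difficulty to time, but the easy retest will expose any lasting loss of performance.

The chamber, however, is also somewhere to explore, shelter or escape cage mates. Every entry counts as a trial, whether or not the mouse came to drink. A visit that would never have produced a poke becomes a hit under one tone and a false alarm under the other. These additions might seem to cancel, but d′ is a difference between nonlinearly transformed rates.

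Let q be the fraction of such visits. Each observed rate is then q + (1 − q)p, where p is the rate on visits made to drink. A mouse with underlying hit and false-alarm rates of 0.69 and 0.31 has a d′ of about 1. With q = 0.3, those rates become 0.78 and 0.52, giving about 0.74. With q = 0.5, d′ falls to about 0.62. If sensitivity is proportional to frequency difference, thresholds rise by very roughly 35% and 60% with no change in hearing.

The actual fraction is unmeasured, and noise exposure could alter it through activity or anxiety, creating or masking a group difference. Correcting extreme proportions does not address this, and an affected mouse could still pass the easy retest. Discarding brief visits would add another bias, because leaving quickly is also a correct response to the punished tone.

The easy stages offer a way to estimate q. When the tones are readily distinguished, safe-tone visits without a poke should mostly reflect visits made for other reasons.

The scoring should therefore change, while the task stays as it is. Fit each mouse's responses with a tone-independent no-poke probability anchored by the easy stages, and report the frequency difference at which the underlying d′ reaches 1. As this assumes a stable q, check that the group comparison holds using the initial and retest estimates separately.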